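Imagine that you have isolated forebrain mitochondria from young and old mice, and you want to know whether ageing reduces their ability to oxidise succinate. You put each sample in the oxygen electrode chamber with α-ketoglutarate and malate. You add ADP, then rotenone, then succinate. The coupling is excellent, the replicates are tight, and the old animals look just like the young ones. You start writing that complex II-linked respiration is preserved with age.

Before you finish that sentence, tell me where the α-ketoglutarate went. It is still in the chamber. You blocked complex I, but aspartate aminotransferase carries on, reversibly converting glutamate and oxaloacetate into α-ketoglutarate and aspartate. Supply α-ketoglutarate and you favour oxaloacetate, a powerful brake on complex II. Supply glutamate and you clear it away.

With brain mitochondria, be prepared for succinate rates some forty percent lower on α-ketoglutarate, perhaps worse. That can bury a twenty percent deficit. Your young and old samples might agree because both have the brake on, and neither good coupling nor extra ADP would tell you.

So the change that matters most is your first addition. Leave out α-ketoglutarate and begin with 10 mM glutamate and 2 mM malate. Add 2 mM ADP and 10 mM pyruvate, and take your complex I-linked rate. Next come roughly 1.5 µM rotenone and then 10 mM succinate, at doses you have checked by titration. Record the plateau, and finish with atractyloside for the non-phosphorylating rate. Then confirm your answer in another glutamate run with succinate ahead of rotenone.

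I should say that the evidence here is narrow, and oxaloacetate is the likely explanation, not a proven one. Test your own preparations by running each on both backgrounds separately. One minus the α-ketoglutarate run's succinate rate over the glutamate run's gives you the suppression. Ask whether the age difference changes with background. And please don't multiply your old numbers by a correction factor, because the two ages may be suppressed unequally.

What would a specific deficit look like? Absolute succinate rates fall, complex I-linked and complex IV rates hold, and the complex I to complex II ratio rises. Respiratory control may barely move. To blame the enzyme itself, assay it directly.

You may still find no ageing effect. For now, name the substrates beside your rates and say that a difference could be masked.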